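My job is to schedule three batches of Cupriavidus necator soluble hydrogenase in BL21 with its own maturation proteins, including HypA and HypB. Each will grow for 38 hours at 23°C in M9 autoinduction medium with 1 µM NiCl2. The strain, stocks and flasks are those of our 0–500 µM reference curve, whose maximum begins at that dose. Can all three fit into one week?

Everything rides on a single metal concentration, and such numbers can fail when carried between systems. Labs' results are mixed, for unknown reasons: this enzyme may gain nothing or lose activity at 25–100 µM, while the IPTG-induced regulatory hydrogenase can improve up to 100 µM. With a borrowed recipe, I'd need the week for a titration from 1 to at least 100 µM.

What I have to check, then, is where our number comes from. It comes from that very titration, in this strain under these conditions, so nothing is being carried over and another series would only repeat it.

I'll grow three independent starters on Monday, inoculate at 1 µM on Tuesday at 6 pm, and harvest on Thursday at 8 am.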